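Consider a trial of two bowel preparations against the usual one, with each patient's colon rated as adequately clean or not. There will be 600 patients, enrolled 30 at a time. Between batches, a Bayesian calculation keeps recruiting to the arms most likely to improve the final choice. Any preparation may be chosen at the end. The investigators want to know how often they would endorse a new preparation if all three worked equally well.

Each patient succeeds with probability p, so an arm's observed rate has variance p(1 − p)/n. Closing the arm fixes n, however large the trial becomes. Minimising expected loss can close an arm that looks convincingly good, leaving its chance excess available for selection. This probably explains why false endorsements can exceed the equal-allocation rate. The first stage sets the smallest possible n, so enlarge it batch by batch, simulating equal arms with dropping and 600 patients, until familywise error meets its target. Tune any early stopping threshold only afterwards.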